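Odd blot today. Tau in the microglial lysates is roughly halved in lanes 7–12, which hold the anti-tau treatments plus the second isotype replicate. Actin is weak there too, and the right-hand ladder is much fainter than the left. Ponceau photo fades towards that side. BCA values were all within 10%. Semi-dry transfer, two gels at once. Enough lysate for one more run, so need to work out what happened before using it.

This is almost certainly uneven transfer. The ladder faded too, which neither treatment nor lysate loading explains. Poor contact or drying across the two-gel stack is likeliest, so I can't interpret the tau drop or rescue it by normalising to actin.

Before using any lysate, I'll Coomassie the gel, if kept, for protein left on the right and check the other membrane. Then I'll clean the plates and test a transfer with expendable lysate in every lane, using one centred gel, evenly soaked papers, careful rolling and a level lid. If Ponceau still fades, I'll switch to wet transfer.

For the real run, I'll interleave isotype and anti-tau samples, load half if the signal allows so there's a reserve, and check Ponceau before blocking.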